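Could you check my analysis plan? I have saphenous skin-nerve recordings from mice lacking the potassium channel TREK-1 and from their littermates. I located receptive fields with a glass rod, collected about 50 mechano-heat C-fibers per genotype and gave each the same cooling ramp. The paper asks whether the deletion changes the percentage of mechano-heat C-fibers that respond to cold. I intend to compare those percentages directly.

Your claim concerns prevalence within mechano-heat C-fibers, a common type that a rod finds readily. A sample of 50 becomes a problem when it is used to describe all the cold sensitivity in the skin, because rare, vigorous responders can go unsampled. Such fibers would barely move your percentage, so go ahead. Apply one response criterion to both genotypes, divide responders by units cooled, and report the difference with a confidence interval that accounts for units sharing a mouse. Name the fiber type in your conclusion.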